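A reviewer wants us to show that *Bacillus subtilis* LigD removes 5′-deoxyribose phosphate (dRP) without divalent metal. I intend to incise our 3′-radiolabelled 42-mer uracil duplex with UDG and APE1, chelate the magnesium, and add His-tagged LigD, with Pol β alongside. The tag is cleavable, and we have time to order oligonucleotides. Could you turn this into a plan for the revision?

Order a different substrate first. Yours contains a single-nucleotide gap, which LigD apparently must fill before it can remove dRP. Chelation stops that synthesis, so a metal-independent lyase would look metal-dependent, even while Pol β worked normally.

1. Design upstream and downstream strands that meet with no template base exposed. Add one unpaired, 5′-phosphorylated deoxyuridine to the downstream strand and label its 3′ end. After annealing, UDG alone produces a dRP hanging from a nick.
2. Mix 0.5–1 nM of this DNA with 60 nM LigD, without nucleotides, in metal-free buffer and separately in 0.6 mM MnCl₂. Expect release in both, with manganese improving it and allowing ligation.
3. Stop after 30 minutes at 30°C using 100 mM fresh NaBH₄ on ice. Separate by 20% urea-PAGE and compare all released products, including adenylated and ligated forms, with protein-free blanks.
4. Run your original duplex in manganese, with and without 10 µM templated dNTP. This checks the filling requirement, which rests only on endpoint measurements.
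5. Trap tagged and untagged LigD on the new substrate with borohydride. A shift in the adduct distinguishes LigD from a contaminant.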